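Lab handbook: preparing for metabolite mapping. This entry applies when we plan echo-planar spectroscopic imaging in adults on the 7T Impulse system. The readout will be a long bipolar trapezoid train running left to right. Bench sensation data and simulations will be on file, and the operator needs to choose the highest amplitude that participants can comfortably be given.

1. Measure the x threshold in the scanner, because this axis stimulates the face at much lower amplitudes than the filed values suggest.
2. Recruit across the study's ages, since younger people have lower thresholds.
3. Verify the deepest intended position on localizers, since each centimeter matters.
4. Increase by 20 mT/m to first sensation, then refine by 2 mT/m to locate each threshold.
5. Set the limit below the median, which half of people feel.
6. If that restricts the readout, move heads 2 cm footward, trading some lower-brain resolution for about 40 mT/m.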